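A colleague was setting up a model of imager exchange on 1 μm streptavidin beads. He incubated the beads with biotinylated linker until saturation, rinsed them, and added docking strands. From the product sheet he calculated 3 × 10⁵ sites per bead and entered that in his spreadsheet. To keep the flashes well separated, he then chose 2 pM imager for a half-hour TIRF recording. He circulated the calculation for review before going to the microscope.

The telling detail is that the docking strands were hybridized onto beads already saturated with linker. Such preparations can have only 100 to 1,000 sites that imagers can use, around a thousandth of his figure. At 2 pM he might record just one event per bead. Extra linker, sonication or fresh beads are unlikely to help. Crowding is an untested explanation, and the evidence comes from a single product, so he should count the sites himself.

1. He should replace TIRF, which sees only the underside, with HILO illumination and an astigmatic lens.
2. He should make the expected visits per site, n = k_on × c × t, close to one. With k_on = 10⁶ M⁻¹ s⁻¹, a concentration of 500 pM for 30 minutes gives 0.9. He should use 100 ms frames and dilute if spots overlap.
3. He should find beads by autofluorescence, isolate their localization clouds with DBSCAN, discard misshapen ones, and report the fraction indistinguishable from background.
4. He should link localizations in successive frames into events, splitting groups farther apart than the mean lateral uncertainty. Whole-bead dark-time analysis is unsuitable when events coincide.
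5. He should simulate beads with different site numbers N, using binding rate k_on × c and his imager's off-rate, then convert each observed event total E into N. This accounts for sites visited repeatedly and sites never visited. E/n provides a rough check.
6. He should confirm that N survives halving the movie and changing the concentration, and that noncomplementary strands give far fewer events.

The spreadsheet should then take the distribution of N, labeled as origami-equivalent accessible sites, together with the same on-rate. A slower true on-rate would lower the count proportionally without failing these checks. The method has been demonstrated up to about 2,000 sites per μm², and it does not measure total DNA loading.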